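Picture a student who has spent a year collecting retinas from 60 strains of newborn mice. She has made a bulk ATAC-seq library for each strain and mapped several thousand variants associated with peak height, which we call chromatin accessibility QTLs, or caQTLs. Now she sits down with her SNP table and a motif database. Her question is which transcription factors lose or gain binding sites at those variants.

A quick analysis could persuade her that only one or two ubiquitous factors matter. If she compares all caQTLs with controls from all peaks, those factors have the advantage, because they contribute everywhere. A factor restricted to ganglion cells contributes at a few peaks. Everywhere else, its motif is altered by chance, and those chance matches drown the signal. GC matching will not bring it back.

So she should ask her question one cell type at a time. She downloads single-cell ATAC data from newborn mouse retina. Does it have to cover her strains? No, it only marks out regions. Because the cells are still differentiating, she uses topic modeling to group regions that open together. She thresholds the probabilities, checks which cells each set is open in, throws out batch topics and gives broadly open regions their own sets.

Now comes the part to remember. Within each set, she compares caQTLs with tested, non-associated SNPs from that very set. Both sides are restricted. Otherwise she would merely rediscover that ganglion cell enhancers contain ganglion cell motifs.

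She scores each motif on the more open allele and subtracts the score on the less open one. A difference beyond 2 in either direction counts as altered, though she tries other cutoffs. That gives a two-by-two table for Fisher's exact test. She corrects over all motifs and sets, groups lookalike motifs and keeps those supported by just a few dozen caQTLs. Summing the signed differences over a set's caQTLs gives the direction, positive for opening and negative for closing. She runs the pooled test as well, for the broad factors.

Then she checks whether all the regions with caQTLs altering a motif tend to be open where its candidate factor is expressed. Even so, proof takes binding or perturbation experiments, and variants undetected in bulk stay undetected. How much will she gain? That is not well established, so she should compare her list with one from a covariate-matched pooled test.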